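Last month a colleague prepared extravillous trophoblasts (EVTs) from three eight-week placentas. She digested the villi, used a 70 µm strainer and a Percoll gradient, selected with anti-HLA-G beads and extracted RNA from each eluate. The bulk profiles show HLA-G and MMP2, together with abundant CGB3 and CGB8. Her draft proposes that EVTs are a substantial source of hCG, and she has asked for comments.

These libraries cannot yet support that claim. Syncytiotrophoblast, the main producer of hCG, breaks into fragments during digestion. The fragments are faintly HLA-G positive and can come through all three of her purification steps.

Even a few matter. If they make up a fraction p of objects and each has r times the RNA of an EVT, they supply pr/(pr + 1 − p) of the total. Taking r as 10 purely for illustration, one fragment in fifty objects contributes about a sixth of the RNA. Another column might simply bind them again.

She should repeat the isolation, this time keeping the eluate on ice in roughly 1 mL of buffer. The essential addition is to look at it. Using bright field and Hoechst on an aliquot, she should count and measure several hundred objects, classing them as small mononucleated cells or as fragments, which span around 25–80 µm and enclose 5–15 nuclei.

Next she should spread the suspension in a shallow layer and pipette out the fragments under the microscope, saving them for their own library. If they are too numerous, she can try a strainer of about 20 µm, checking whether it also removes large EVTs. Neither that mesh size nor these volumes is firmly established.

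A second count should follow, where 600 objects without a fragment would place contamination under about 0.5% at 95% confidence. After reserving cells for HLA-G and hCGβ staining, she should pellet the rest at 300 × g for 5 minutes at 4°C, rinse in 1 mL of cold PBS, pellet again, remove the liquid and lyse promptly.

If CGB expression is then far below that of the fragment library while HLA-G and MMP2 stay high, carryover probably explains her original signal. CSH1 and PSG transcripts may remain, as EVTs express them too.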